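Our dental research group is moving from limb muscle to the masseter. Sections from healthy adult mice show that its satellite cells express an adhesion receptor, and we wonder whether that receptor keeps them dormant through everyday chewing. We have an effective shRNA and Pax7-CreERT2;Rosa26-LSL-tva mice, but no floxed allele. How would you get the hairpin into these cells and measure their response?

Leave the jaw untouched, because injuring it to help infection would activate the cells. RCAS prefers dividing targets, yet repeated intravenous delivery can label enough in intact muscle. From the third day after tamoxifen, give concentrated RCAS carrying mCherry and your shRNA by tail vein for three days running. After three weeks, look for increased MyoD and more labeled fibers per labeled single cell relative to scrambled controls. Control-labeled cells should be over 95% Pax7+ and under 5% MyoD+. Success varies among laboratories, so first verify labeling and those values in masseter.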